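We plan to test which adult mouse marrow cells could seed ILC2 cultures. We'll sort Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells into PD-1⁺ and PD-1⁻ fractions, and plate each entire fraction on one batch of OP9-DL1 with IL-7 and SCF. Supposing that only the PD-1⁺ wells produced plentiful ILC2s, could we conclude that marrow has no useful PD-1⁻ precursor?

Poor stroma is the usual worry, but growth in the PD-1⁺ wells would show that the batch works.

I'm more concerned that candidates must pass a screen before their function is tested. Any that are active but atypical get recorded as negative. Likewise, an antibody that plateaus below 50% inhibition is scored inactive by a 50% cutoff, despite having a real effect.

Here the screen is α4β7, which subsides as IL17RB appears and stays low while PD-1 is lost. Hardly any late committed precursors would reach your wells, so you could dismiss a source that you had barely plated.

Leave α4β7 ungated and sort Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. Keep the IL18Rα-positive ones, since its loss follows ST2 expression. Plate equal numbers beside your PD-1⁺ fraction with 20 ng/ml IL-7 and 50 ng/ml SCF, and score CD25⁺ ICOS-high progeny on day five.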